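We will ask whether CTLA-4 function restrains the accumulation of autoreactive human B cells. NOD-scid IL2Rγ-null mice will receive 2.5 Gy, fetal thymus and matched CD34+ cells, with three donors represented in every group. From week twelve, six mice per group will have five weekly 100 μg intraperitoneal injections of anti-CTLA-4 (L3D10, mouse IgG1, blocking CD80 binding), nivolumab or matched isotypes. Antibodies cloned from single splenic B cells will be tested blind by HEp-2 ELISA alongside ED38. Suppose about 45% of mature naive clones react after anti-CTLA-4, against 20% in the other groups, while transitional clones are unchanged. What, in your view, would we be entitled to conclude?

Your interpretation first depends on blockade lasting between injections. Each 100 μg dose is roughly 4–5 mg/kg, or 0.7 nmol, giving a few hundred nanomolar once distributed. With a mouse IgG1 half-life of several days, troughs should remain well above the low nanomolar concentrations needed for binding. Even ten million human T cells with ten thousand CTLA-4 molecules each hold less than a picomole, so rapid target turnover is unlikely to exhaust the dose. Five weeks also allows substantial replenishment of the naive B cell pool in these mice.

I would next consider whether the antibody removes regulatory T cells, since that would implicate those cells without isolating CTLA-4 function. Depletion would have to be substantial to more than double autoreactivity. Mouse IgG1 recruits effectors weakly, and these hosts lack mouse NK cells and functional C5, so blockade is much the likelier mechanism. A splenic FOXP3 count at harvest would document this.

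Graft-versus-host inflammation could also disturb tolerance by week seventeen. However, donors, irradiation and timing are shared, and the isotype groups remain at 20%, so background disease does not explain a selective 25-point rise. Any extra T cell activation caused by blocking CTLA-4 would be part of the effect you are testing.

You would be entitled to conclude that CTLA-4 function restrains the accumulation of HEp-2-reactive clones in the mature naive human B cell compartment in this model. Unchanged transitional clones place the effect at the peripheral selection step, with no sign of altered central tolerance. Nivolumab did not reproduce it on this schedule, although that does not exclude every role for PD-1. The result would not establish which CTLA-4-bearing cell is responsible, whether the clones escape removal or expand, or whether they cause disease.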